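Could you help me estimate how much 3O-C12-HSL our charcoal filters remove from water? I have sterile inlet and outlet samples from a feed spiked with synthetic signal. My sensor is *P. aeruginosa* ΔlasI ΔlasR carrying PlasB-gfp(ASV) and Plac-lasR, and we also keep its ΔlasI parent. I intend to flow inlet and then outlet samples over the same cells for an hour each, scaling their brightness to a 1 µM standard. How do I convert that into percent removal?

A quick calculation could credit the filter for darkness caused by a missing receptor, or blame it for GFP left over from the inlet sample. Calibrate the sensor first.

1. Put the plasmid into the ΔlasI parent. Plac-lasR sometimes gives no measurable receptor activity in this organism. Compare both hosts after six hours with solvent or 1 µM signal, and use the parent unless the double mutant demonstrably responds.
2. Give every sample separate, uninduced exponential cells. GFP(ASV) may take about six hours to halve, so it plateaus slowly and resets more slowly still. Follow weak and strong standards for at least six hours to choose one endpoint.
3. Prepare log-spaced standards from 1 nM to at least 10 µM, plus solvent, in matched medium. Your 1 µM standard may be below saturation. Confirm the plateau and add standards around the midpoint.
4. Dilute samples onto the rising portion, check growth, and interpolate concentrations. After correcting for dilution, percent removal is 100 × (1 − outlet/inlet).

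Reports on these sensors disagree, so verify this behavior in yours.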